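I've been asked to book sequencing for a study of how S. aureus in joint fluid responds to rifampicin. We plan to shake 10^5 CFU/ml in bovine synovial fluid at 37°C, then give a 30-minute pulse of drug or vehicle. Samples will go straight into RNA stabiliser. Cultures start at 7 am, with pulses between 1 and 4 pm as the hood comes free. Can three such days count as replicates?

RNA decay is the obvious fear, but immediate stabilisation answers it. The loose end is the variable delay before treatment. A system that is still maturing presents a different target each hour, so convenience ends up choosing what I study.

Here, six hours can give 5–30 µm aggregates and nine can give visible clumps. Both occur in infected joints, and they may react differently to rifampicin. Pooling days could then bury a response peculiar to one size.

The days count as replicates only if I pulse at the same aggregate size. Since reports from other labs are mixed, I'll image a pilot before, at and after six hours, using our isolate, fluid lot and flasks. Then I'll reserve the hood for when most cells sit in 5–30 µm aggregates without visible clumps, and again for when clumps appear. I'll book three replicates of each size, with their own vehicle controls, and compare them before describing any response as general.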